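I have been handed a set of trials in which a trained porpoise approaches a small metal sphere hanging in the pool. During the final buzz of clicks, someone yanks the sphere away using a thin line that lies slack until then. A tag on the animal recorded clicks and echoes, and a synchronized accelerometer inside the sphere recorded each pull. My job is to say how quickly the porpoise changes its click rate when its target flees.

What could the porpoise actually hear? The sensor registers the line tightening and the sphere turning, but neither changes the echo much. That can take around 100 ms, so starting my clock there could double the latency.

I'll stack the echo envelopes click by click into an echogram, with range equal to sound speed times delay over two. The sphere's trace should form a V, and time zero goes at its apex, where range stops falling and starts rising. I'll keep the accelerometer for measuring how hard each pull was.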